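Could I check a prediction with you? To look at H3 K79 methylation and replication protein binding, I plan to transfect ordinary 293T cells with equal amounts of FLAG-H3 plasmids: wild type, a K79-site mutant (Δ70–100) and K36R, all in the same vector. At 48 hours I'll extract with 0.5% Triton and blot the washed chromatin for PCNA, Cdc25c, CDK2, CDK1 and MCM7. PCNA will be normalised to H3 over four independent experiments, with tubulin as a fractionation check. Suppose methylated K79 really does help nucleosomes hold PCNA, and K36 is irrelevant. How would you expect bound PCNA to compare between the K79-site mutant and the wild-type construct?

Let's start with what the band measures: Triton-resistant PCNA from all the chromatin in the dish. Most of that is clamp encircling DNA at replication sites, so we are largely measuring how much replication is happening.

Now we draw the mutant. Δ70–100 removes 31 residues from the histone fold, including the end of helix 1, loop 1 and about half of the central helix that pairs with H4. We should expect this protein to assemble very poorly and be degraded, extracted or aggregated. It therefore won't give us normal nucleosomes lacking methyl-K79, and FLAG in the pellet would not prove incorporation.

Next we add endogenous H3. Ordinary 293T cells make it from many genes, and transient FLAG-H3 usually contributes only a small fraction. Even at a rough 10% replacement, we would lose only about a tenth of the binding sites. With this deletion, replacement should be near zero, leaving K79 methylation essentially intact. If K79 had nothing to do with PCNA, we would see the same blot.

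So even with your hypothesis true, we should expect PCNA/H3 to be about the same for Δ70–100, wild type and K36R. Any decrease would more likely reflect toxicity or fewer S-phase cells than loss of the methylation site. To test the idea, we could inhibit or deplete DOT1L, confirm loss of K79 methylation, and compare bound PCNA in EdU-positive cells. We could also use K79R or K79A and compare PCNA recovery on equal amounts of FLAG-purified nucleosomes.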